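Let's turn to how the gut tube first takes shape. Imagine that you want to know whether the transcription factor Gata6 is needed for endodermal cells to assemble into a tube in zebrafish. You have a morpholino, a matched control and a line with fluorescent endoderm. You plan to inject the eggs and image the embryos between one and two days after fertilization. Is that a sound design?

Inject at the one-cell stage, so that the oligo is there before the tube forms. Delivery becomes a problem after about five days, when the injected dose is fading. For gut experiments that late, you would soak six-day larvae in 20 µM plain morpholino for 24 hours and through the challenge, getting partial knockdown.

But look at our clock. At one to two days the injected oligo is still active, and the process will be over before that soak would begin. So inject siblings with the control, score both groups blind, and proceed as planned.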